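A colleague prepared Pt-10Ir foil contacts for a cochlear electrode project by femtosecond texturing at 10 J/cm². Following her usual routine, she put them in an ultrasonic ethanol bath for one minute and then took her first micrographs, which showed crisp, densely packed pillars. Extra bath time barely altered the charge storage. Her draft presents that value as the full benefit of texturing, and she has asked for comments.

The draft's conclusion does not follow yet. That first minute can remove parts of the pillars as large as 5–10 µm, lowering both charge storage and capacitance. What survives still looks crisp. The plateau is no reassurance, because the vulnerable features may already have gone.

She should make fresh contacts and compare her routine with a CO₂-snow jet, directed about 30° to the stage after lasing. Snow generally retains more performance with similar stability, although it too can dislodge pieces up to 2–4 µm.

Above all, she needs identical fields photographed before and after cleaning, at about 1,000×, 5,000× and 20,000×. These reveal missing texture and identify the lightest spray that removes the nanoparticles.

At least three contacts per treatment, plus three uncleaned ones, should then undergo 45 cycles in phosphate-buffered saline at 50 mV/s, spanning −0.6 to 0.8 V against Ag/AgCl. Among those whose images change little, she can compare Randles capacitance and one-cycle ∫|I|dt, each per geometric area. The fragment sizes above rest on few images, so she should quote her own.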